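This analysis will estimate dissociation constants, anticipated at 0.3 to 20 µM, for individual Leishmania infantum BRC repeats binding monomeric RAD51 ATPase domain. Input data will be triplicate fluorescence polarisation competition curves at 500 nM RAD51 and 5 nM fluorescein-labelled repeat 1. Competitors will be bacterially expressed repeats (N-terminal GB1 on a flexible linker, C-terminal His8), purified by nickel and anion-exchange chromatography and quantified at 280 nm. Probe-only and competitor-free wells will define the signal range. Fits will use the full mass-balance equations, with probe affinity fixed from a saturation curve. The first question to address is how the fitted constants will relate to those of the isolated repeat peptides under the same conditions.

If these constants proved wrong despite good control wells, I would look first at the competitor, since neither those wells nor the saturation curve contains it.

Could GB1 have altered binding? A threefold shift needs only about 0.65 kcal/mol, but GB1 would still have to crowd or contact RAD51. It is small, soluble and monomeric, and BRC repeats bind across an exposed surface from which a flexible linker can lead away. With monomeric RAD51 there is no avidity either. I would expect roughly twofold effects at most, small against a nearly seventyfold affinity range.

Could I have overestimated the intact competitor? Disordered peptides can be clipped in bacteria, and leftover GB1 would absorb at 280 nm without competing. However, the C-terminal His8 means that those fragments are lost on nickel, and anion exchange purifies further. Half the material would have to be inactive to double a constant, which seems unlikely. GB1's tryptophan also makes quantification dependable.

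Finally, 500 nM RAD51 exceeds the tightest expected constant, so competitor depletion matters. The full mass-balance fit accounts for it, and 0.3 µM is not far enough below the receptor concentration to make the titration purely stoichiometric.

I therefore expect the fitted constants to approximate those of the isolated peptides, probably within roughly twofold, and to preserve their ranking except for near ties. I would proceed as planned and report them as measured with GB1 fusions.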